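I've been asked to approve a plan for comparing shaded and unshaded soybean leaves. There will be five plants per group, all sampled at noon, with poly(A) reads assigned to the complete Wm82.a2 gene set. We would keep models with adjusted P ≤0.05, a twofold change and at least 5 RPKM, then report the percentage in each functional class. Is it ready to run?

Time of day is the obvious worry with leaves, but a shared noon harvest covers that. I'm less sure about the percentages, which assume that everything in the denominator belongs there. When one stray signal is recorded under many labels, those labels enter a list together and dilute every true category.

Here the stray signal would be leftover rRNA, and the labels are the dozens of ribosomal DNA segments that Wm82.a2 calls genes. They would all look lower in whichever group retains less rRNA, perhaps merely because of extraction. I could end up describing a large shade response of unknown function while understating photosynthesis.

Our three cutoffs can all admit that block, and collapsing splice variants won't clear it either. Limited evidence says it can reach a quarter to a third of one direction. I'll therefore ask for an amendment before signing. We will flag models matching nuclear or organellar rRNA, starting at about 90% identity over 100 bases, and remove them before normalization and testing. We will also plot rRNA reads over total reads for each library, by group and batch. The report will count the rDNA models separately, and calculate functional percentages from the remaining genes.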